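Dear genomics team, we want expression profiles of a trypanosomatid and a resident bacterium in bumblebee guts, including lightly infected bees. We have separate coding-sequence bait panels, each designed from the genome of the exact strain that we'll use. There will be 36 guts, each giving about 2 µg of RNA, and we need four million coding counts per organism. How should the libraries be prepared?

Dear colleague, mismatch between baits and strain is what most people ask about, but your panels are exact matches.

The harder issue is whether a single cleanup can serve organisms from different domains of life. Enrichment is never complete, and its performance on one target is a poor guarantee for another. When the wanted material is rare, even a little surviving background can make up most of what gets measured.

Your bacterium may well give about 90% coding reads from total RNA. But for a nematode in insect tissue, the same approach can leave only 20-30% of mapped reads countable, with heavy multimapping rRNA, compared with about 50% when poly(A) selection comes first. That evidence is thin, the cause is unknown and other labs' results are mixed, so for your parasite it is only a suspicion. If it holds, lightly infected bees would lose the most weak transcripts, mimicking an effect of parasite load.

We therefore wouldn't assume that capture replaces poly(A) selection. We suggest dividing each extract, with a total RNA library for the bacterium and a poly(A)-selected library for the trypanosomatid, whose mRNAs are polyadenylated.

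First, let us capture the parasite both ways from your lowest-burden gut. We'll map to all three genomes together, retain multimappers, and measure the target, coding and rRNA fractions. The reads to order are four million divided by the product of the target-mapped and coding fractions, plus an allowance for duplicates.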